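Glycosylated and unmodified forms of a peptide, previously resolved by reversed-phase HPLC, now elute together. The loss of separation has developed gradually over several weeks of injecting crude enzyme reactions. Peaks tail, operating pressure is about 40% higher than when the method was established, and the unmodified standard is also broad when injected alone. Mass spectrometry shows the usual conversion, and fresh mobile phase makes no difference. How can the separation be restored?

The column is almost certainly fouled with protein from the crude reactions, so clean it, and replace it if that fails. Rising pressure and a broad standard both point to deposits at the inlet.

1. Remove any guard column or inline filter and inject the standard. If pressure and peak shape recover, replace that part.

2. Otherwise, disconnect the detector and reverse the column, if the manufacturer permits. At half the normal flow, flush with 10 column volumes of 5% acetonitrile to remove salts.

3. Run three gradients from 5 to 90% acetonitrile with 0.1% TFA, then 20 column volumes of 60% isopropanol with 0.1% TFA at 40 to 50 °C, watching the pressure. Aqueous mixtures remove protein better than neat acetonitrile.

4. Restore the flow direction, equilibrate, and inject a mixture of both peptides. Compare pressure, peak width and resolution with an early chromatogram.

Persistently high pressure suggests a blocked frit, while broad peaks at normal pressure suggest a void or damaged stationary phase. In either case, fit a new column with the same packing, and keep the original gradient.

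To prevent a recurrence, use a guard cartridge and remove the enzyme before injection by solid-phase extraction or a 10 kDa spin filter, checking peptide recovery once. A 0.2 µm filter alone lets dissolved protein through.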